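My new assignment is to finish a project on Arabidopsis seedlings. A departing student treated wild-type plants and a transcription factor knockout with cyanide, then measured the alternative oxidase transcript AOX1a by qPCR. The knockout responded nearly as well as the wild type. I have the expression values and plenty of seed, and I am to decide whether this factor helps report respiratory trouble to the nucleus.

I cannot dismiss the factor yet, because cyanide might induce AOX1a by a second route that hides a real relay. That is known from a yeast, so plants need their own test. I will compare antimycin A and rotenone, dividing the knockout's linear increase by the wild type's for each. Low ratios with both would implicate the factor. I will also treat Complex IV-deficient material, if obtainable, against its own untreated baseline. Undiminished induction would point to another route. Meanwhile, my conclusion applies to cyanide alone.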